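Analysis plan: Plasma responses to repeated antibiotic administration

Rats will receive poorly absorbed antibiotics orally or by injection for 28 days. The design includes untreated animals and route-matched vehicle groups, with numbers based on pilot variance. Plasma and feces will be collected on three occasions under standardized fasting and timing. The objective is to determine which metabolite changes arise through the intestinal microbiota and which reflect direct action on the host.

No injected arm will be presumed to represent host effects alone. Repeated intraperitoneal vancomycin can reduce secondary bile acids and hippuric acid despite predominantly renal elimination, so automatic subtraction could understate the microbial contribution.

Values will be expressed as log10(value / concurrent untreated median). A mixed model, with treatment and day fixed and animal random, will contrast each arm with its vehicle. Contrast t-values for responsive metabolites will undergo Ward clustering.

An injected arm will be rejected as a systemic baseline if it clusters with oral arms and several secondary bile acids decrease on multiple days. Each route will then be reported separately.

Increased taurine-conjugated primary bile acids will count as more selective evidence of gut exposure, but their absence will not qualify an arm as a baseline. Decreased hippuric acid is expected by either route and will be interpreted alongside kidney injury markers, recognizing its dependence on host conjugation.

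Because these expectations have limited support and may not transfer between drugs, fecal drug concentrations and community composition will be measured in all arms.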